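This method is for loading cultured cells with fluorescent NBD-sulfatide to measure its turnover. In mouse astrocytoma cells deficient in arylsulfatase A (ASA), the usual carrier, bovine serum albumin (BSA), delivers only a quarter to a third as much label as the transfection reagent FuGENE HD. Analyzing only the cells also loses signal: in human fibroblasts, breakdown products show up much more strongly in the medium.

One possible reason for the higher uptake is that anionic sulfatide and FuGENE HD form positively charged complexes that bind the cell surface. Another is that the reagent disperses the lipid through hydrophobic effects unrelated to charge. Cationic reagents are not interchangeable: Lipofectamine 2000, TurboFect and ExGen 500 all deliver less to astrocytoma cells.

For each 35 mm dish of subconfluent cells, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add this to the medium. One workable schedule is to load for 6 hours at 37 °C, wash, and chase in fresh medium for 18 hours. Collect the chase medium.

One way to analyze it uses a 2 mL C18 column conditioned with 1 mL methanol and 2 × 1 mL water. Apply the medium, wash with 4 × 1 mL of 4 mM hydrochloric acid, and elute with 6 mL chloroform/methanol (1:1). Dry, redissolve in 200 µL of that solvent, and separate by thin-layer chromatography in chloroform/methanol/acetic acid (190:9:1) beside NBD-labeled sulfatide, galactosylceramide and fatty acid standards. Scan at 473 nm excitation and 537 nm emission.

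Include ASA-positive and ASA-deficient controls, and look for the intermediate galactosylceramide. Labeled fatty acid alone does not prove ASA activity, since deficient mouse macrophages and microglia also release it.

FuGENE HD loading with a medium readout works in human fibroblasts and in mouse astrocytoma cells, macrophages and microglia. The three- to fourfold gain, however, refers to cell-associated label in deficient astrocytoma cells, which could include surface-bound lipid. Before replacing a working BSA assay in other cells, compare both carriers for ASA-dependent products and viability. BSA remains the right choice there if FuGENE HD is toxic or adds no product signal.

By default, load with FuGENE HD and analyze the chase medium. With cells other than fibroblasts, extract the cells too until you know where most of the products end up.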